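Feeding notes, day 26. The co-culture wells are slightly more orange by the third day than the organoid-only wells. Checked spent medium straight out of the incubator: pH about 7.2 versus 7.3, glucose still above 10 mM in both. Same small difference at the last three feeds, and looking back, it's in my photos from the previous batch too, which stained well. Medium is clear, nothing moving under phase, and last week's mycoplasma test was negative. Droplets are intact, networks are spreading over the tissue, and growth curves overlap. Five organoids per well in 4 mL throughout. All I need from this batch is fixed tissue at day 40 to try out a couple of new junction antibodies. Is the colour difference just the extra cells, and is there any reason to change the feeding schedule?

Yes, the extra cells are the likely explanation, and I see no reason to change the feeding schedule. The endothelial cells add to the total metabolism and are strongly glycolytic, so a little more lactate and a slightly more orange well by day three are expected. Phenol red shifts visibly in this range, which makes a difference of 0.1 pH units easy to notice side by side.

A pH of 7.2 with glucose above 10 mM means the medium is comfortably lasting between feeds. The difference is also stable, appeared in a batch that stained well, and comes with normal growth and no sign of contamination.

I'd keep five organoids in 4 mL on the same schedule through day 40, and just glance at the colour at each feed as the tissue grows. If wells start turning properly yellow, or the pH falls below about 7.0, feed every two days or split them across more wells. Otherwise, no more measurements are needed.

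The useful preparation now is checking the fixation recommended for the new antibodies, since some junction epitopes are masked by PFA. I'd fix most organoids your usual way and a few more lightly, around an hour in 4% PFA, and snap-freeze a couple unfixed in OCT if either datasheet calls for methanol or acetone. Spare sections from the previous batch would let you work out dilutions before day 40.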